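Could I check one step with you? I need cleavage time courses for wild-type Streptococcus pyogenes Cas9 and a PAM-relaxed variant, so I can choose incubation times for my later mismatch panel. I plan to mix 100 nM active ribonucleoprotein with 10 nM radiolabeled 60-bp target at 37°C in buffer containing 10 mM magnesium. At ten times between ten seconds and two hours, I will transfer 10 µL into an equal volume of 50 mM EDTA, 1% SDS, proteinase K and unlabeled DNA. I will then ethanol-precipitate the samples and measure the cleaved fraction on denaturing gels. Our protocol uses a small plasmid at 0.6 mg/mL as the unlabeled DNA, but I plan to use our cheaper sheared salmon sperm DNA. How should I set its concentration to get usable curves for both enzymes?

I first need to work out what this DNA does. If it were competing for active Cas9, swapping by mass could mislead, because a PAM-relaxed variant can sample many more sites than wild type, and genomic DNA offers a wider range of partial guide matches than a plasmid. The two enzymes might then be slowed unequally.

Here, though, Cas9 meets the unlabeled DNA only in the stop solution. Equal-volume mixing gives 50/2 = 25 mM EDTA against 10/2 = 5 mM magnesium, along with 1/2 = 0.5% SDS and proteinase K. Could an already bound enzyme keep cutting? With EDTA alone I might wonder about slowly exchanging metal, but SDS also denatures the protein. Any brief stopping delay would not depend on the kind of unlabeled DNA, and PAM preference is irrelevant once Cas9 unfolds.

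That leaves its job as a precipitation carrier, which depends mainly on mass. Each sample receives 10 µL × 0.6 µg/µL = 6 µg, ample for recovering a trace of short labeled DNA. Sheared salmon DNA precipitates well, so I see no reason to match molarity or PAM content.

Could it distort the readout? Chance pairing with the labeled strands will not survive a denaturing gel, and the carrier contributes no radioactive signal. Short products can precipitate less efficiently than intact substrate, but that applies with the plasmid too, and you are keeping the same carrier mass.

The curves themselves are determined before quenching. With 100 nM active enzyme over 10 nM target, you have single-turnover conditions and a broad sampling window. Even if wild type is fast and the variant much slower, changing the carrier cannot shift either time course.

I would use the salmon sperm DNA at 0.6 mg/mL in the stop solution for both enzymes and run the experiment as planned. I am confident you will get essentially the same curves as with the plasmid.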